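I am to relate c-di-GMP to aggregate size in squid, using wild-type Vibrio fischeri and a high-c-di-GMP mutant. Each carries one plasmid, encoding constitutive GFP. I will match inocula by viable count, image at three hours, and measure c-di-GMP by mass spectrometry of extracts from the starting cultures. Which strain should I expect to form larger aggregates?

The obvious worry is that one group will receive more bacteria, but matching viable counts covers that.

I am also measuring a signal alongside the behaviour it controls, and tools that report from living cells can disturb them. An expressed c-di-GMP sensor can shrink aggregates in the strain that induces it most, probably through the load of reporter protein. For that to happen, though, my bacteria would need a construct that responds to c-di-GMP. Their label is constitutive, and the chemistry is done on extracts, so the assay never touches the cells entering the squid.

I therefore expect larger aggregates from the mutant, with plenty of overlap between animals. I will take areas and counts from GFP, include the zeros, and report them beside the culture concentrations as planned.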